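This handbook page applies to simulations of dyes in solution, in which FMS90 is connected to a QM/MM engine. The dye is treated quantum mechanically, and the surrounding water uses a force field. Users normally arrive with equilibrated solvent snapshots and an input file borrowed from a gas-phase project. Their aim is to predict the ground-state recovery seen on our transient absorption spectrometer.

1. Set omax to 0.5, whatever the borrowed file says. Adding solvent leaves the spawning rules intact: a child's absolute overlap must exceed omax with its parent at birth, yet fall below omax with existing functions after back-propagation.
2. Do not raise it to obtain a richer basis. Around 0.9, good children can be refused as too unlike their parents, and around 0.1 as duplicates. The resulting slow recovery is easily mistaken for a solvent effect.
3. Replay several snapshots with unchanged velocities at 0.4 and 0.6, because this empirical range is not guaranteed for solvated dyes. If populations shift, tally the spawns and the reason for each refusal. Conservation checks cannot expose missing children.
4. Place csthresh at the foot of the coupling peaks seen in low-threshold trial runs. It is often the most influential setting, and lowering it does converge.
5. Use standard widths and a poptospawn of at most 0.01. Widths affect transfer, and a high population cutoff traps excitation.
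6. Quote the midrange result, leaving extreme settings out of error bars because they probably reflect lost spawns.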